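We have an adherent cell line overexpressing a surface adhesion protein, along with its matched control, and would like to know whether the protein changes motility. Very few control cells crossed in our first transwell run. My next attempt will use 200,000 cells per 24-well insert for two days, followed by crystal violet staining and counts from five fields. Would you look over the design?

Make about 20,000 cells per insert, fixed early, your main condition, even though the line is slow. Keep 200,000 as a companion condition.

Coverage equals cell number × footprint ÷ membrane area. For 15 µm cells on 0.33 cm², those loads cover roughly a tenth and all of the surface. On a full membrane, well-dissociated cells can rejoin and hold their neighbors back. A protein that promotes both adhesion and movement can then appear to inhibit movement.

Pilot both lines, since the control cannot show whether the overexpressers clump. Start with 4, 8 and 16 hours, omitting any time beyond one doubling. Look at the upper face before wiping it, and choose the first time that gives usable counts while both sparse samples are still mostly single cells. Make up for low numbers by scoring entire membranes and running more inserts.

Calculate overexpresser ÷ control for each density at matched times. Similar ratios make crowding an unlikely explanation. If they differ, present both, using the sparse one to estimate individual motility.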